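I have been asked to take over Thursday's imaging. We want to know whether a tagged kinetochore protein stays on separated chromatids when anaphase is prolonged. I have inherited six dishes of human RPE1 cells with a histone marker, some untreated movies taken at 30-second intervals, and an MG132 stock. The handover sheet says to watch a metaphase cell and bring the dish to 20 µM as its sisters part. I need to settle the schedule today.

A hastily scored movie could pass off a late addition as a drug failure, since even 1–2 minutes after onset is too late. I will have the solution ready and record both times.

Do I need to dose much earlier? That becomes necessary when the drug acts too slowly to save the remaining cyclin B. In Drosophila S2 cells, I would treat many marked metaphases and keep those separating about 30–60 minutes later. But my dishes contain RPE1, where 20 µM works at onset or 1–2 minutes before. Dosing far ahead would just trap them in metaphase. The handover sheet is right.

I will therefore follow one cell per dish, add MG132 at the first sign of separation, leave it in, and film for at least an hour. I will count an arrest if the chromatids stay apart and condensed, with no nuclei reforming, well after untreated cells have exited. I will flag any return to a metaphase-like arrangement and compare the kinetochore signal with the untreated movies, since Cdk1 remains active during the hold.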